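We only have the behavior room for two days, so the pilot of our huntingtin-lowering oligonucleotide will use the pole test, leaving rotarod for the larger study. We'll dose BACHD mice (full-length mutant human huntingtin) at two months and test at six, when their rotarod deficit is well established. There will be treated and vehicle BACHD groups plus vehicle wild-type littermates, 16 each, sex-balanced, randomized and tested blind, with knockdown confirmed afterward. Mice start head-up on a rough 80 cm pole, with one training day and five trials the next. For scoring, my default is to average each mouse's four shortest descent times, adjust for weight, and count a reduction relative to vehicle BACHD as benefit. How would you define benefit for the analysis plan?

Your randomization, blinding and wild-type group cover the main sources of bias, and weight deserves attention because BACHD mice are heavy. The rotarod deficit, though, doesn't tell you how they will behave on a pole.

Descent time works well in parkinsonian mice because their problem is slowness: they hold on, turn and climb down late. A heavy, poorly coordinated BACHD mouse may instead lose its grip, slide or drop, and arrive sooner than a healthy one, although labs report mixed results on whether these mice descend faster. A rough surface helps, but 80 cm is a long way to keep braking. If treatment restores control, it could lengthen descent time, and your rule would score that as harm.

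Keeping the four shortest trials removes an occasional hesitation, but preferentially retains any slides. Adjusting for weight cannot distinguish a skilled descent from an uncontrolled one either. The wild types will show the direction of any average difference, although a mixture of slow climbs and quick slides could leave impaired mice with a normal mean. Time alone is therefore unsafe in either direction.

I would film all five trials and score them blind, counting a success when the mouse turns fully and climbs down head-first, without sliding or falling, within a time limit fixed beforehand. That counts both stalling and slipping as failures and needs no extra room time. Analyze successes out of five with the mouse as the unit, keeping times and weight adjustment secondary, since treatment could itself change weight.

Define benefit as a higher proportion of controlled descents in treated than in vehicle BACHD mice, moving toward wild type. Make that conditional on vehicle BACHD mice performing worse than wild types. If they don't, the pilot is uninformative about motor benefit, and that question passes to the rotarod study.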